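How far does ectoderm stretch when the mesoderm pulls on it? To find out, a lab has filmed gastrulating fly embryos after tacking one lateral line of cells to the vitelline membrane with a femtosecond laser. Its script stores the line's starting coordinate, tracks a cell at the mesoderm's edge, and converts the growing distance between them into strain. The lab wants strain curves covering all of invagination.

Let a(t) be the treated line's position and m(t) the tracked cell's, both measured ventrally along the surface. With L = m(0) − a(0), the strain is

ε(t) = [m(t) − a(t) − L] / L.

The script substitutes a(0) for a(t), so it overestimates strain by [a(t) − a(0)] / L. That error vanishes only while the line stays put. Free lateral ectoderm shifts roughly 35 μm, so sliding could masquerade as substantial stretching.

Focal depth governs whether a(t) stays constant. A focus at the junction of epithelium and membrane holds through invagination. One placed 2–5 μm beneath the tissue surface holds initially, then releases. Both look stationary early, before lateral movement begins.

It follows that full curves require lines made at the junction, with refocusing along its curvature. It also follows that a(t) must be measured, since this rule is empirical and tissue can tear loose. Read it from a kymograph crossing the line in every movie. Once it moves ventrally, end the curve or use the measured a(t) and label that portion as released.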